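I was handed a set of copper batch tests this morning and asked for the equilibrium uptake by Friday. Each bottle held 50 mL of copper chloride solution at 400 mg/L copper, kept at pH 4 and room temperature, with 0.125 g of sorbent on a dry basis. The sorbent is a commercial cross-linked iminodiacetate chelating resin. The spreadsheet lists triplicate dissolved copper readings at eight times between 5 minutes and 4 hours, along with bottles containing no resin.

A hasty answer could confuse the copper supplied with the copper taken up. The supply is 400 mg/L times 0.050 L divided by 0.125 g, or 160 mg/g, and that is only a ceiling.

Do I also need to allow for uptake peaking and then falling? That can happen when a sorbent binds weakly and transforms in the test solution. ZIF-8 in copper chloride can settle a fifth to a quarter below its half-hour value, even with sorbent to spare, although experience differs among laboratories and anyone using it should check with a full time course. My sorbent, however, is a cross-linked chelating resin. It binds copper strongly and is stable at pH 4 and room temperature. With no collapsing framework to release the metal, the ordinary analysis applies.

1. I will check the resin-free bottles to confirm that copper was not lost to the walls or filters.

2. I will convert each reading to q = (C₀ − Cₜ)V/m, where C₀ is the initial concentration, Cₜ is the concentration at time t, V is 0.050 L and m is 0.125 g.

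3. I will plot the means and their scatter against time to see whether the last few points have levelled off.

4. I will fit the usual pseudo-second-order model, t/q = 1/(kqₑ²) + t/qₑ. On a plot of t/q against t, equilibrium uptake qₑ is the reciprocal of the slope, and the rate constant k is the slope squared divided by the intercept.

5. I will inspect the residuals and compare qₑ with the final readings. If uptake is still climbing, I can reasonably call the four-hour value a lower bound and mark qₑ as extrapolated.

6. I will report the result with its uncertainty, dose, pH, starting concentration and contact time.

Nothing here calls for a structural investigation, so I can go ahead with the spreadsheet I have.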